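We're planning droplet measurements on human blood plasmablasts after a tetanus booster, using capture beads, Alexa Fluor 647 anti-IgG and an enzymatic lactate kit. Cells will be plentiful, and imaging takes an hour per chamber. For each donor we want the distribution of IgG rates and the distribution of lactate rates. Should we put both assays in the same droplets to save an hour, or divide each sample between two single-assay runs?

Merging the assays puts each cell in contact with chemistry that the antibody measurement doesn't need. A living cell can respond to such additions in ways that destroy a label, even when the reagents coexist happily in buffer. If only certain cells respond, the distribution you recover describes the others.

Mouse splenic B cells do this. With lactate kit present, a large and variable subset destroys Alexa Fluor 647 across the droplet, probably through oxidation, and its IgG can't be measured. Excluding that subset favours low lactate producers and possibly strong secretors. For human plasmablasts this is only a suspicion, but it could distort both your distributions, by different amounts in different donors.

Divide the samples. You don't need both values from one cell, so the price is only microscope time. If you later want paired values, first test your most activated sample with and without kit, imaging every ten minutes for the full hour. Measure each droplet's greatest percentage fall from its starting whole-droplet intensity, separately from the bead ratio, and flag falls above the median plus three standard deviations of occupied, kit-free droplets. If the combination is harmless, the kit should add no flagged droplets beyond that baseline. Otherwise, mark those cells' IgG as unmeasurable and keep the separate run for population figures.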